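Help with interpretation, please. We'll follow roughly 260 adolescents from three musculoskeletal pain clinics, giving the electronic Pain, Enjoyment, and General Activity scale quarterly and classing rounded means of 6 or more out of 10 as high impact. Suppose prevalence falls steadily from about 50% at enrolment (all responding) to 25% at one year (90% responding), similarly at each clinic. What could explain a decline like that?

First check whether the worst affected simply stopped answering. About 130 of 260 start as high impact, compared with about 59 of 234 responders at one year. Even if all 26 nonresponders were high impact, prevalence would be about 33%, so dropout cannot explain most of the fall.

Adolescents tend to reach clinics during bad spells, and many would subsequently score lower anyway. Similar declines across clinics argue against a local quirk, but separating out treatment effects would require a comparison group.

The likeliest explanation is a real reduction in reported pain and interference, through some combination of natural recovery, treatment and regression to the mean.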